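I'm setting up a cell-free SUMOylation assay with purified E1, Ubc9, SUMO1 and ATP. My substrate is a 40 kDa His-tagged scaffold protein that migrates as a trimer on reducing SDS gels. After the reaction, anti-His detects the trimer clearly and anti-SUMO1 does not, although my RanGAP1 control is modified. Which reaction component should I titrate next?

Before changing the reaction, take the product apart. Your trimer survives SDS and could be hiding attached SUMO even though its His tag is exposed. RanGAP1 cannot control for that.

Incubate equal aliquots of finished reaction in reducing 2× SDS loading buffer, trying 5, 15, 30 and 60 minutes at 95°C as untested starting points. Use anti-His to select the earliest time when accumulating monomer has replaced nearly all trimer. Blot this beside your routine sample, looking near 55–60 kDa for a new band recognised by both antibodies.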